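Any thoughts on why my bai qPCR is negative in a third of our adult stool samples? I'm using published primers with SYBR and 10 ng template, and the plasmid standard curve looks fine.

My best bet is primer mismatch. Most healthy adults carry bai genes, but many published primers were designed on Clostridium scindens and a few relatives, and they miss common uncultured carriers. A plasmid curve won't reveal that.

Rerun a dozen negatives neat, diluted 1:10 and spiked with about 1,000 plasmid copies, alongside total 16S and spiked water. Then consider these causes, likeliest first:

- If the spike and 16S look normal, suspect primer coverage. Align your primers against bai sequences from gut metagenomes, including uncultured Oscillospiraceae such as CAG:103, and try a degenerate set or a second gene, with an annealing gradient. I'd favor baiE, since baiCD has relatives in bacteria lacking the pathway. Broader primers may pick up lookalikes of either gene, so sequence a few new products.
- If 50 to 100 ng turns samples positive, the target was near your detection limit. Use more template, in triplicate.
- If the spike is over a cycle late or dilution helps, you have inhibition. Clean up the DNA or add BSA at 0.2 to 0.4 µg/µL.
- If you extracted without bead beating, re-extract a few with it, since the carriers are Gram-positive.

Check melt curves and a gel before rejecting products, because real variants can melt differently from your plasmid.

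For persistent negatives, measure fecal bile acids. Plenty of DCA means you're missing carriers, while mostly primary bile acids suggests true depletion, particularly after recent antibiotics.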